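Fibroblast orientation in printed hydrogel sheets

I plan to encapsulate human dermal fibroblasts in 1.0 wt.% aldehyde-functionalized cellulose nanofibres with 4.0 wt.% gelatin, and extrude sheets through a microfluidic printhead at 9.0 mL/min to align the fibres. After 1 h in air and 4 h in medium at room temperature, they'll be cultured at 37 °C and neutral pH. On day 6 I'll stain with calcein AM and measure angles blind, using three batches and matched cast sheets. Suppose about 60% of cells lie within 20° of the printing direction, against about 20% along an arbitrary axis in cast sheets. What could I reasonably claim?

Let's follow a cell through. It is briefly sheared, then sits rounded in a setting gel for five cool hours. Provided the sheet stays moist, it should recover on warming and spread over several days. Any stretching from the printhead will have relaxed, so its day-six direction reflects its surroundings.

Could the fibres lose alignment while it waits? Gelatin's physical junctions melt at 37 °C, and imine bonds are reversible. However, each long, entangled fibre is tethered at many points, and those bonds would have to release together for it to rotate freely. We expect little of that at neutral pH. Losing the cue would also push orientation towards random, so it cannot explain our positive result.

Could the cell instead follow an edge or tension in the sheet? That would matter near boundaries or in an anchored, contracting gel, but is unlikely to dominate the interior of matched, unclamped sheets.

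Random orientation puts 40/180, or 22%, within our window, so the cast sheets behave as expected. With 60% across three batches, we can claim that printing produces substantial fibroblast alignment along the print direction at day six, most plausibly through guidance by aligned nanofibres. Imaging the fibres would strengthen that mechanistic attribution.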